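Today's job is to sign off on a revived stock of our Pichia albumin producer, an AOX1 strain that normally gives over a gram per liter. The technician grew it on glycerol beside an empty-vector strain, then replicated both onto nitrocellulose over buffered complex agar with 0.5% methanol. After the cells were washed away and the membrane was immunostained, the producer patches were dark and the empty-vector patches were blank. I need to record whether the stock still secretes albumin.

A hasty rejection of this blot because the patches are so dark would throw away a valid answer. Heavy staining causes trouble when someone uses the same strong producer without methanol as the negative control, or compares doses by color. Such a strain can stain fully without added inducer, probably because a little secretion accumulates and saturates the detection.

Our comparison is with an empty-vector strain, which has no albumin gene to express at any methanol concentration. It shared the membrane, the wash, the antibodies and the development time. If host enzymes or nonspecific antibody binding were producing the color, I would expect those patches to show it too, and they are blank.

I have only been asked whether albumin is present, and even a saturated spot can answer that against a clean control. I will read the membrane in the normal way, file its image, and record the stock as positive for albumin secretion. The entry will make no claim about yield, and no further plates are needed.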